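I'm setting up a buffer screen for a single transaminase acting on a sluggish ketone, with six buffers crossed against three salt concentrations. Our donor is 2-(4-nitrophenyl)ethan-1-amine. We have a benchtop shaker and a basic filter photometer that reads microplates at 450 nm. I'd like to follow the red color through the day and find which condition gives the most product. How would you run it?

Cover the wells tightly with clear adhesive PCR film and shake the plate with the film underneath, wetted by the reactions. The red material is insoluble and would otherwise cloud the wells, making comparisons rough. On the adhesive, it becomes a transparent, measurable deposit.

For every measurement, set the plate upright in the photometer, still sealed, then return it upside down. Don't resuspend or reseal, because that film carries your accumulated signal. Since your filter differs from the usual 440 nm, check linearity using fully reacted pyruvate standards treated identically in each condition.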